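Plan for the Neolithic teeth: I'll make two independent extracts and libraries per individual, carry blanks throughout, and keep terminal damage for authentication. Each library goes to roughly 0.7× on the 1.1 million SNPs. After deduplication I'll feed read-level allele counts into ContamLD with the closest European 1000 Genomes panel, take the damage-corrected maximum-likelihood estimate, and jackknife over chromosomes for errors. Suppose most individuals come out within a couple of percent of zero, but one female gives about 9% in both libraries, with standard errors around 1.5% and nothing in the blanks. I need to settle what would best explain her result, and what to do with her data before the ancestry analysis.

Let's ask what could separate her from the others besides contamination. At 0.7× we have limited read pairs, especially damaged ones, so could the estimate be biased? Across 1.1 million sites we still have many linked pairs, and sparse sampling mainly widens the errors. We would need a bias of about seven points or more, twice, in her alone. The others have the same coverage and sit near zero, so that doesn't hold up.

Next, she might match the modern panel unusually poorly, perhaps through extra hunter-gatherer ancestry. Would that cancel? Her damaged and undamaged reads come from the same genome, so mismatch affects both and the correction should largely remove it. The correction would fail if the contaminant were also damaged, but that would lower the estimate.

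Each library is about six standard errors above zero. Independent extracts and clean blanks argue against a laboratory accident, but blanks never encounter whatever was already on the tooth.

Our best explanation is real contamination of roughly 9%, probably modern human DNA that entered the specimen during excavation or handling. We should keep her unfiltered data out of the ancestry analysis, retain only reads with terminal deamination, and then mask the damaged ends or use transversions. Mitochondrial mixture and excess Y reads can corroborate this, although a female contaminant would leave no Y signal. If too few SNPs survive, roughly a few tens of thousands being a working minimum, we should sequence more, resample or exclude her.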